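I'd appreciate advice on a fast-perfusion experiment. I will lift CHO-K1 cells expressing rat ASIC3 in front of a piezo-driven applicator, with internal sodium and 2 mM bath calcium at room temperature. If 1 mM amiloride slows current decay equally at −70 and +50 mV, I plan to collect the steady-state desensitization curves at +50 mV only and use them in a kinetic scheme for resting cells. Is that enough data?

Letting one gating effect vouch for the others is a common shortcut, and here it will mislead you. The slowing is voltage independent, so your check will pass. Yet the acidic shift in steady-state desensitization falls from around half a pH unit at −70 mV to about a tenth at +50 mV.

Test that shift separately at both potentials, with internal solution and calcium unchanged. Give 20 seconds near pH 6.9, with or without amiloride, then jump to drug-free pH 6, normalizing to jumps from pH 8. Build your resting scheme from curves collected at −70 mV.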